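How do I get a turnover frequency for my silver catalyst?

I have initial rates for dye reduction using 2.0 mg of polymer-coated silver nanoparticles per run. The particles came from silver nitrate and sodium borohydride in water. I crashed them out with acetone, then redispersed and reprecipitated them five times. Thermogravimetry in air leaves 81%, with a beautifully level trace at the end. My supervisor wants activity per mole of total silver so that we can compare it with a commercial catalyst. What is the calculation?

Use TOF = r × 107.87 / (m × w), with r in moles of dye per second, m in grams of powder, and w the silver mass fraction. The input to worry about is w, because 0.81 is only its ceiling.

Your spent reductant is sodium borate, which is poorly soluble once you add plenty of acetone. It may have dissolved and reprecipitated in all five cycles. It also survives the furnace, so a mixture of silver and borate gives just as level a trace as silver alone. Counting both as metal makes your turnover frequency too low.

Dissolve an accurately weighed sample in nitric acid, determine silver by ICP-OES or thiocyanate titration, and put that fraction into the formula. Use an assayed metal content for the commercial catalyst too.

While you wait, run powder diffraction with copper radiation from 5 to 90° 2θ and look for borate peaks below silver's first line near 38°. A clean pattern cannot exclude amorphous salt, so label any activity based on 0.81 as a minimum.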